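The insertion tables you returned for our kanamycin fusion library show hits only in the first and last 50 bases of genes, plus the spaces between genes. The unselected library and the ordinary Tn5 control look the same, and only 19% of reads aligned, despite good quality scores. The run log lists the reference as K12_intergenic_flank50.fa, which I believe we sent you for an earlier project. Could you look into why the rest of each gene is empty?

The reads were almost certainly aligned to the wrong reference. Judging by its name, K12_intergenic_flank50.fa contains only the intergenic regions plus 50 bases of each neighbouring gene, so reads from further inside a gene had nowhere to align. That explains why both controls share the pattern. It also fits the 19% alignment rate, since those regions make up roughly a fifth of the K-12 genome. I'm sorry, we should have caught this before returning the tables.

The fix is for us to realign the existing reads from all three libraries to the complete genome, and you should not need new libraries or sequencing. If your strain is MG1655, we would use NC_000913.3 with its matching annotation, and for BW25113 we would use CP009273.1. For another derivative, your own assembly is best. We should also include the transposon and any delivery plasmid, so that donor carryover is counted separately.

The quickest confirmation is to inspect the old FASTA, which should contain thousands of short records rather than one 4.6 Mb chromosome, and then align about 100,000 control reads to the full genome. Most should now align, with insertions throughout nonessential genes. If the rate stays low, we would examine the unaligned reads for untrimmed transposon or adapter sequence first, then for plasmid or contaminating DNA.

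Please set the current tables aside, including the intergenic hits, because the restricted reference can misplace reads and distorts normalisation. Site counts, reading frames and enrichment all need recalculating.

In the corrected results, the unselected library and ordinary Tn5 control should show no frame preference, while the selected library should strongly favour in-frame insertions in the sense orientation. The selected library alone may still favour gene ends, even in nonessential genes, because mid-gene fusions can fail to give kanamycin resistance. This varies between screens, so check it against the realigned unselected library. Gaps within essential genes are expected in all three.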